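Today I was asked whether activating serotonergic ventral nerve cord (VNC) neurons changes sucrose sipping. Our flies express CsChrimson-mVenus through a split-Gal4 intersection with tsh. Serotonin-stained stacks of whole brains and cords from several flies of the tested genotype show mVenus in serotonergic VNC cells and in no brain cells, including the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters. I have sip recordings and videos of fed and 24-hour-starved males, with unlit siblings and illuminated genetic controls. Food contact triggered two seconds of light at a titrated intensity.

These data arise when a fly touches the food, the sensor switches on the light, and the cells carrying CsChrimson are activated. Any effect therefore belongs to the whole labeled population. That complicates things with the Trh-Gal4/tsh flip-out, which can retain SEL and PLP brain cells, some positioned like sugar-responsive neurons. Our driver is different, and the effector itself has been imaged in the behavioral genotype with both clusters unlabeled. I can treat this as a VNC manipulation and do the ordinary analysis.

1. I'll sort the recordings by genotype, illumination and hunger state, keeping fed and starved flies apart because an effect may appear in only one state.

2. I'll calculate sip duration and inter-sip interval separately for each fly. Longer sips and shorter pauses are different changes, and the fly is my unit of replication.

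3. Within each state, I'll compare illuminated experimental flies with their unlit siblings and with the illuminated genetic controls. An activation effect should hold against both.

4. Where values are roughly normal, I'll report Cohen's d, which is the test mean minus the control mean, divided by the pooled standard deviation. Elsewhere I'll report Cliff's delta, P(test > control) − P(test < control). Each estimate gets a 95% confidence interval.

5. I'll compare the direction and size of the effects between hunger states. VNC serotonin also slows locomotion, so I'll look at walking in the videos. Contact-triggered light limits that influence, although it doesn't prove that a feeding change is direct.

6. I'll state the conclusion for the cells that are labeled. If sips differ from both controls, I'll write that activating these serotonergic VNC neurons changed sip duration in males eating sucrose, specifying the direction and state. Otherwise I'll report the estimate and its interval as showing no clear change.

The existing stacks can go beside the behavioral plots, and I need no further crosses to name the VNC.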